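Does a cell still carry what you put into it? Some wild root bacteria shed a supposedly stable marker plasmid when grown without antibiotic. Their unmarked descendants go on multiplying but are missed on selective plates, so a strong competitor is scored as weak.

Any growing population can come to include cells that have lost a construct, and these spread faster if the construct is costly. A count that overlooks the loss misdescribes the original.

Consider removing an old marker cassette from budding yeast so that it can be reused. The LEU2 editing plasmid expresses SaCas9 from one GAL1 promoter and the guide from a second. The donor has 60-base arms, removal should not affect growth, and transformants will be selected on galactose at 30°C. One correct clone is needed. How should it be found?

These cells can also lose something unnoticed. The promoters can recombine, probably deleting editing machinery and relieving the cell of nuclease expression and break repair. Unlike the root bacteria, they keep their plasmid marker, so selective plates cannot expose them. They tend to form large colonies with low editing, and sampling those would make removal seem difficult.

With two GAL1 promoters, therefore, choose small colonies, even for a harmless edit. Plate sparsely, wait four to five days, and screen eight to twelve small, isolated colonies with primers outside the donor arms. Their edited fraction, p, sets the size of any further screen. For a 95% chance of at least one positive, test ln(0.05)/ln(1 − p) colonies, rounded up. If p were 0.25, that would be eleven. Sequence a clean positive, remove the plasmid, and confirm that it grows like its parent.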